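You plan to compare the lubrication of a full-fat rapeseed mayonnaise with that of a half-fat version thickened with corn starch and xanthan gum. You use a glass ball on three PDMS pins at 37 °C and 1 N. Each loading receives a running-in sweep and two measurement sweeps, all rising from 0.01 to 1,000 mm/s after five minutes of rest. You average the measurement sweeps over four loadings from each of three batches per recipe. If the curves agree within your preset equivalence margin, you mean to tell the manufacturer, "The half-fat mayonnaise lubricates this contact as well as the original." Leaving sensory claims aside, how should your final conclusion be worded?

The claim requires both a sound equivalence comparison and measurements that represent the products named. Three batches per recipe provide true replication, with loadings nested within batches, and a preset margin avoids mistaking a nonsignificant difference for agreement. Load, temperature and surfaces are shared, and the words "this contact" already restrict the geometry. Saliva would digest starch, but its absence is irrelevant once sensory claims are excluded.

The less examined assumption is that running-in merely settles the apparatus and leaves the sample unchanged. Before any retained measurement, each loading has been rubbed at speeds up to 1,000 mm/s. Such treatment can disrupt starch structures, coalesce droplets and deposit oil on hydrophobic PDMS. Five minutes of rest may let xanthan recover, but will not reverse coalescence or remove an oil film.

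This could make different products converge. Half-fat mayonnaise still contains far more oil than is needed to coat three small contacts. Once that oil is released, both recipes could be running on much the same rapeseed film. On first sliding, however, the crowded droplets of the full-fat product may release oil readily, while the thickened aqueous phase of the other delays it. Any such difference would fall in the discarded sweep.

It is possible that fresh material continually replenishes the contact and erases this history. Agreement between the two measurement sweeps cannot establish that, since both follow running-in, and further loadings simply repeat the same conditioning. The comparison is therefore valid for the conditioned contact, whereas a manufacturer would naturally read the proposed sentence as also covering freshly applied mayonnaise.

The conclusion should read: "After a running-in sweep to 1,000 mm/s, the half-fat and original mayonnaises gave friction equivalent within the preset margin in glass-on-PDMS contact at 37 °C and 1 N, during rising sweeps from 0.01 to 1,000 mm/s. Equivalence on first application was not established." That wording can be given confidently, while a difference between fresh samples remains a plausible, unproven risk.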